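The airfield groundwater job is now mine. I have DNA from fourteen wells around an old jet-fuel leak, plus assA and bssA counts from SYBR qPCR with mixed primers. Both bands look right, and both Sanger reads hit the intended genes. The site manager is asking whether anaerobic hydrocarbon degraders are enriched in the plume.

The obvious move is to sign off and call the counts conservative, given the variants we miss. But mixed primers can also pick up unrelated genes, and SYBR adds them in. Most sequence types could be something else without spoiling my band or trace.

So I need clean wells from this airfield for background, and deep sequencing of high, low and clean products. Every primer gets an adapter, at its qPCR proportion. I'll merge, filter, cluster at 97% and search a general database, since a target-only collection couldn't name the strays. Candidates need 70% identity and coverage, sensible annotations, and placement with verified references in a tree rooted on pyruvate formate lyase.

For each well I'll multiply apparent copies by the share of reads on target, counting unresolved reads both ways. That isn't a validated correction, but it shows whether the plume's lead is fragile. If the lead vanishes or the share is small, I'll redesign from confirmed local sequences.

Meanwhile I'll report possibly inflated apparent copies and request alkylsuccinate and benzylsuccinate analyses.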